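Does damaging a sample always destroy its evidence? Spiders left for years in 95% ethanol seem hopeless sources of fragile RNA. Yet they can provide thousands of coding sequences, probably because drying slows breakdown and overlapping fragments suffice to reconstruct a gene.

Similarly, digesting tissue membranes with collagenase ought to hide their collagen IV from mass spectrometry. It stays prominent, probably through its resistant end domains. Both measurements need much less than an undamaged specimen.

**Exercise**

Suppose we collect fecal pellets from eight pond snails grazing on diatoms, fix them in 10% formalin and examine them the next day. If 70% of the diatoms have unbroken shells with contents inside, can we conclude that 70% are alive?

**Solution**

Appearance is standing in for viability after a destructive treatment, although such treatments may leave something more informative. Formalin corresponds to the ethanol or enzyme, and dye exclusion might be what persists. Dead diatoms can retain shells and contents, so 70% is probably an overestimate.

In coral symbionts, trypan blue applied after 10% formalin reportedly colours only cells that were already dead. Nobody knows why, so diatoms need their own test. Fix healthy and heat-killed diatoms, separately and in known mixtures, and store them overnight. Apply 0.16% dye for five minutes. If only killed cells stain and the mixtures read correctly, report pigmented, unstained cells as a fraction of all diatoms in the pellets, counting empty shells as dead. Otherwise, claim only intactness.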